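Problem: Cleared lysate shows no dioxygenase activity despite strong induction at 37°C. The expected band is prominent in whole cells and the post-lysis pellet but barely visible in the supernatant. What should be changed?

Lower the induction temperature first, because the enzyme is almost certainly forming inclusion bodies.

1. Slow expression. Grow to an OD600 of about 0.6, cool to 18°C, then induce with 0.1 mM IPTG for 16 to 20 hours. Compare small cultures at 18 and 25°C with 0.05 and 0.2 mM IPTG.
2. Supply the cofactor. If this is an iron enzyme, add about 0.1 mM fresh ferrous ammonium sulfate at induction, since metal loading can help folding as well as activity.
3. Confirm lysis. Unbroken cells also carry protein into the pellet. If the supernatant is rich in host bands, lysis was fine. Otherwise, add lysozyme and sonicate longer on ice in 50 mM Tris pH 8, 300 mM NaCl and 10% glycerol, without EDTA.

Run equivalent amounts of total, soluble and pellet fractions, and choose the condition with the most soluble activity per mL of culture, using empty vector as the baseline. A faint soluble band can still provide plenty of enzyme.

If it stays insoluble, coexpress GroEL/GroES or try a cleavable MBP or SUMO fusion. Keep refolding from urea with metal reconstitution as the last resort, since recovery is unpredictable.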